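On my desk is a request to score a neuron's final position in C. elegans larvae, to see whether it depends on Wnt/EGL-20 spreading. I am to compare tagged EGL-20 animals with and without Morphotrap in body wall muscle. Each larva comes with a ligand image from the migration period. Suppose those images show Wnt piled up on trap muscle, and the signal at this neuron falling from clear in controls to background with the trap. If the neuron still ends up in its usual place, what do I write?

The usual approach is to compare positions and read a normal result as showing that the spreading pool is dispensable, and its flaw is that a trap which catches nothing also gives a normal result. That happens with YPET-tagged EGL-17 in worms. Muscle Morphotrap does not visibly collect it, and the sex myoblasts arrive normally even though they need it to disperse.

Could my larvae be misleading me in the same way? Their images answer that. The Wnt is sitting on the trap tissue, and it has dropped to background at the very cell I am scoring, during the period that matters. Whether the EGL-17 failure comes from the ligand or from its fusion makes no difference, because this fusion is being caught in these animals. Morphotrap is a valid tool for EGL-20.

I'll score the two groups as requested. If their positions match, I'll write that this neuron reaches its normal position without detectable dispersed EGL-20, and put the ligand images beside the position plot.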